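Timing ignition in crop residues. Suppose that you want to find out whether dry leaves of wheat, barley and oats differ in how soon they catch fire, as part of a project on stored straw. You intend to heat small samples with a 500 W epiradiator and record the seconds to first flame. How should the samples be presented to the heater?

The usual approach is to drop leaves on the disc, but grass leaves treated this way ignite instantly, hiding species differences. Raised mesh restores a delay of about one to four seconds in South African grasses. For cereal residues it is an unproven but sensible start.

Place 0.2 g, chopped to 2 cm, on 2-mm mesh 1 cm up (370–400 °C unloaded, vertical airflow 0.1 m/s). Film at 25 frames per second. Check about five samples each of your driest and dampest material in both positions. Unless disc delays are repeatable and clearly outlast placement, use the mesh.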